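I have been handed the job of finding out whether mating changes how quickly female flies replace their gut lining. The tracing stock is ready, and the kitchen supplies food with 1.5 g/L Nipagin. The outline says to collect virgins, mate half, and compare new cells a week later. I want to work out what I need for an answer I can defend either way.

My weak point is the virgin baseline. Their food may grow microbial slime, probably for lack of burrowing larvae, and that could raise renewal enough to hide mating's effect. Identical food won't protect me.

I'll watch trial virgin vials daily. If they turn glossy, both groups get 3 g/L Nipagin, matched solvent and new food every day or two. That dose hasn't been rigorously established, so I'll check that it stops the film without harming survival or laying. I won't believe a negative result unless the surfaces stayed clean and virgins made few new cells.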